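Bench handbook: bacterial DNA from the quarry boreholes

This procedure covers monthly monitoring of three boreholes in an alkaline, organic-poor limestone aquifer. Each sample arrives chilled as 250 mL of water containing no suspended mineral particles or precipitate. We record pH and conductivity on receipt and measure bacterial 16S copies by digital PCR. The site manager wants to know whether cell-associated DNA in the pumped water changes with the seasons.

1. Consider what will enter the bead tube. With sediment, even a standard kit load can remove more DNA than its attached bacteria provide, which can justify separating cells first. These samples carry no mineral solids, so use the ordinary extraction.
2. Centrifuge the water at 10,000×g for 30 minutes at 4 °C and draw off the liquid. This collects cells and removes most dissolved DNA. Detachment washes and a slow clearing spin would add losses with no grains to remove.
3. Bead-beat the entire pellet in kit lysis buffer and finish the manufacturer's protocol, so that all collected cells are included.
4. Process sterile water alongside, because contamination matters at low biomass. Run a diluted extract to detect inhibition.
5. Multiply copies per µL of eluate by the µL eluted and divide by 250. This gives recovered copies per mL for comparing months.
6. Reassess if a delivery ever contains silt. Experience with excluding solids differs between labs, so add known numbers of whole cells and measure recovery with and without the silt before changing the procedure.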